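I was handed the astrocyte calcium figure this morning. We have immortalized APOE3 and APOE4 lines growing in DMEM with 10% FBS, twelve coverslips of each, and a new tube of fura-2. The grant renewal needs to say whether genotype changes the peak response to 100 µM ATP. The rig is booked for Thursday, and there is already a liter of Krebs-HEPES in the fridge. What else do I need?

I need serum in that buffer. Without serum or its lipoproteins, APOE3 peaks can climb to APOE4 levels in 2-5 minutes, so I could erase a roughly 2.5-fold difference just by recording a baseline. Hurrying won't save me. I'll add 10% FBS from one lot to the washes, de-esterification bath, perfusate and ATP solution. Separate coverslips will get five minutes in plain Krebs-HEPES, labeled as withdrawal. The evidence rests on one pair of lines, so I'll check that our APOE3 peaks rise on withdrawal and fall after five minutes back in serum.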